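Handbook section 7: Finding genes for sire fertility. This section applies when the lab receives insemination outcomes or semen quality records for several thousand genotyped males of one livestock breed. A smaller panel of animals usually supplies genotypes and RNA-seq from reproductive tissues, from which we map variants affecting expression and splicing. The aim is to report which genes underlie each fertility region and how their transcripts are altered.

Most people first give S-PrediXcan an additive GWAS, to match its dosage weights. That can lose loci that harm only homozygotes. The weights also work approximately with recessive statistics.

1. Fit 0/1/2, 1/0/0 and 0/0/1 codings with a genomic relationship matrix, because either homozygote may be affected. Require minor allele and tested homozygote frequencies above 0.5% to avoid unstable estimates.
2. Take the recessive coding with the lower P at each variant. Negate 1/0/0 effects so that all refer to the alternate allele.
3. Wherever recessive peaks beat additive ones, supply the complete recessive statistics to both S-PrediXcan and coloc.abf. This step matters most, since otherwise the recovered signal never reaches the gene tests. Keep additive statistics where they fit better.
4. Test splicing as well as expression, with separate Bonferroni corrections, because isoforms can change while abundance does not.
5. Require PP.H4 above 0.8 and look for off-peak inflation, because choosing between codings exaggerates significance and calibration is untested.
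6. Condition on the best colocalized variant to confirm that it explains the peak.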